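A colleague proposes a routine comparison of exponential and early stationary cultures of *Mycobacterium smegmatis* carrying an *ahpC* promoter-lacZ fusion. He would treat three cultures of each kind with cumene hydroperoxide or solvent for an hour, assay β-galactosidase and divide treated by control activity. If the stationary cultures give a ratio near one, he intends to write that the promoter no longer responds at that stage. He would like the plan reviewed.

β-Galactosidase activity from this fusion understates the mRNA response to cumene hydroperoxide in *M. smegmatis*. With a derepressed, already highly active promoter, it even slips slightly while mRNA edges upward. A ratio near one would therefore not show that transcription is unresponsive.

He should take RNA from the same flasks and run quantitative RT-PCR for lacZ, including a reference transcript and controls without reverse transcriptase. ΔCt is the lacZ threshold cycle minus the reference's, and induction is 2^(ΔCt control − ΔCt treated) when amplification is near perfect. Enzyme ratios are acceptable only where activity both withstands an hour with the oxidant in an extract and closely follows lacZ mRNA in cells.

He might ask, "Can I be sure the RNA measurement will work in stationary cultures?"

It will expose a rise that the enzyme misses, provided the RNA is sound and the reference stays steady, but it cannot promise that there is a rise to find. He should confirm that treatment leaves the reference unchanged at each stage, then base his conclusion on mRNA.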